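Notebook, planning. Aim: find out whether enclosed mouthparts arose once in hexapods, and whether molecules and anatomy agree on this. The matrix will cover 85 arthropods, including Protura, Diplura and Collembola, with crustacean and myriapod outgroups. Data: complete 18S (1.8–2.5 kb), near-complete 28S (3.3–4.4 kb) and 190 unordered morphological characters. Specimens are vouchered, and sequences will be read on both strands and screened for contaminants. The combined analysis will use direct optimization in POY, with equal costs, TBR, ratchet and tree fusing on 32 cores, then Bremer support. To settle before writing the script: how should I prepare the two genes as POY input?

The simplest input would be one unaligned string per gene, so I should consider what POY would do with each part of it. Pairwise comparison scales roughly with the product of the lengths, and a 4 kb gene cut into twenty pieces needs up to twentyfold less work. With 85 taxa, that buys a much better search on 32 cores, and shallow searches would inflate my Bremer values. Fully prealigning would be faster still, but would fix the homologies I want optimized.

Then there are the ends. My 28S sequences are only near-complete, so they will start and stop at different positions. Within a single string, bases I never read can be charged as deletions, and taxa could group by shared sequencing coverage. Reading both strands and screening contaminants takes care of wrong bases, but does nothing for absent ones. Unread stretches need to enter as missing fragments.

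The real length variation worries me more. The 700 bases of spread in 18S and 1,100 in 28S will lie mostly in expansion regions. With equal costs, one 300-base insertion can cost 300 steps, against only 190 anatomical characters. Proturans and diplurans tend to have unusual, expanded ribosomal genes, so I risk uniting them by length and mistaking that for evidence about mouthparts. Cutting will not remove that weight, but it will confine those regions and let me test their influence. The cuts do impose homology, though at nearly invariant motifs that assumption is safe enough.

Which homologies do I really want optimized, though? A position in a conserved stem can already be identified by its place in the fold and its pairing partner. Stripping the gaps throws that evidence away and lets the position move to whatever is cheapest on the combined tree. Because anatomy helps select that tree, the genes risk appearing to support its account of the mouthparts partly because they were aligned to fit it. That would undermine my test of agreement.

So I will build a secondary-structure alignment of each gene and enter all confidently aligned positions with the prealigned option, treating real gaps as a fifth state and unsequenced stretches as missing. Direct optimization gets only the ambiguous regions, one fragment each, with different helices separated so that unrelated expansions cannot be matched. My one precaution is to run the fixed sites alone, to see whether the placement of Protura and Diplura changes once the variable regions and anatomy are added.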